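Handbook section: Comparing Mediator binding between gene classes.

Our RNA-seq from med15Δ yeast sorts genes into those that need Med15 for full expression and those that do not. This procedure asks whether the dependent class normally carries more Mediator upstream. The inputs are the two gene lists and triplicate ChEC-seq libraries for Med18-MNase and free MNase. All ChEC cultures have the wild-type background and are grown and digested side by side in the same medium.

Cleavage in a ChEC library reflects enzyme dose and chromatin accessibility as well as binding. When binding is compared across genotypes, a mutation can change the free enzyme's expression or cutting, and dividing by that control can manufacture a difference. That is when upstream signal should be referred to transcription end sites within each library. Here the mutant supplies only the gene lists. Every cleavage measurement comes from wild-type cells, so ordinary division by free MNase is appropriate.

1. Finalize both lists before viewing the binding data. This keeps the peaks from influencing which class a gene joins.
2. Sum the signal in the 500 bp upstream of every transcription start site in each library. Follow the strand, because upstream lies at higher coordinates for minus-strand genes.
3. Convert the sums to counts per million, so that deeper sequencing does not count as stronger cutting.
4. Plot replicates against each other and average those that agree. A failed digestion would otherwise distort the mean.
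5. Remove genes with too few control counts to give repeatable ratios. Apply one cutoff to both classes so that they are treated alike.
6. Calculate log2(Med18-MNase/free MNase) for every remaining gene. This step matters most, since the classes may differ in promoter openness, and open DNA is cut more whether or not Mediator is present. The free enzyme estimates that background in the same genotype and medium.
7. Plot the two distributions and compare them with a Wilcoxon rank-sum test. Report the difference in medians as well, because long gene lists can make trivial shifts significant.
8. Inspect fusion and control tracks at several genes from each class. This catches windows that pick up a neighboring gene's peak.

Describe the outcome as relative Mediator enrichment in wild-type cells, since the ratio does not measure absolute occupancy.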